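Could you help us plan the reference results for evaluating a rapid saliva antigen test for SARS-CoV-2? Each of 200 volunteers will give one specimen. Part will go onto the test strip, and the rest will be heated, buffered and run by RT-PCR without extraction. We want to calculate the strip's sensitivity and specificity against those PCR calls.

Vortexing just before loading is customary, but in heated, buffered saliva spiked with inactivated SARS-CoV-2 it raises threshold cycles and erases some positives. That isn't established for natural infections, but any missed reference positive could make a correct strip look wrong.

Let tubes settle for at least five minutes and load only supernatant. Because labs get different results, first compare mixed and settled portions of the same spiked salivas in replicate. Settling leaves some misses, so collect swabs too, and test them before treating PCR-negative volunteers as uninfected.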